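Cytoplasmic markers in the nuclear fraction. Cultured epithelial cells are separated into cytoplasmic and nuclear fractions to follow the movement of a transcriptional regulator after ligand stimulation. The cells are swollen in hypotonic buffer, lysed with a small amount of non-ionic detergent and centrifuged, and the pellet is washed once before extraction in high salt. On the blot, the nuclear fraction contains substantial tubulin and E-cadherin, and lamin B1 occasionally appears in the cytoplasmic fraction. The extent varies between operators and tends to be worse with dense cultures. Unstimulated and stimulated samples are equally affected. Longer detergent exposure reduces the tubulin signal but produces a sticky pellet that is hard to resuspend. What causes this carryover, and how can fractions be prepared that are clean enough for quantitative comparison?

The likeliest cause is incomplete lysis, with intact cells and epithelial sheets pelleting alongside the nuclei. Dense cultures resist swelling, and their junctional membranes stay attached, explaining the E-cadherin. Longer detergent exposure ruptures nuclei, releasing sticky DNA and lamin B1, so improve mechanical disruption and washing instead.

Harvest at 70 to 80% confluence and use at least ten pellet volumes of hypotonic buffer. Swell for 15 minutes on ice, add NP-40 to about 0.1 to 0.3%, and give 10 to 20 strokes with a tight Dounce pestle. Check with trypan blue, aiming for over 90% free, smooth nuclei. Intact cells need more strokes, cytoplasmic tags need more washing, and burst nuclei need less detergent. Write the resulting volumes and timings into the protocol.

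Spin at 500 to 800 g for five minutes, and respin the supernatant to remove stray nuclei, the other source of cytoplasmic lamin. Wash the pellet twice in isotonic buffer with 3 mM MgCl2 and 0.1% NP-40, then change tubes before salt extraction. If E-cadherin persists, pellet the nuclei through a roughly 1 M sucrose cushion.

Load equal cell equivalents beside whole-cell lysate to check recovery. Lamin B1 extracts poorly in salt, so use HDAC1 as an additional nuclear marker. If your regulator leaks out during washing, quantify translocation by immunofluorescence.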